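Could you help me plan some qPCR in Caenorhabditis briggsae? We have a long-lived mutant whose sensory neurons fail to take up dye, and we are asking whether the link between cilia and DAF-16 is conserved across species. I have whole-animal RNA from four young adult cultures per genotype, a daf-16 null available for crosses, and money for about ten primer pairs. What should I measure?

Most people would start with sod-3 and mtl-1 counterparts. However, C. elegans daf-10 mutants need DAF-16 for longevity without inducing either, and mainly lower its repressed targets.

Cover both directions, including identifiable homologs of dod-24, dod-17 and ZK6.11, and average −ΔΔCt within each class. These genes have other regulators, so make the cross and keep the food identical. Attribute a change to DAF-16 only if it is significantly smaller between double mutant and null than between mutant and wild type. The markers may not transfer to your species, so follow a flat panel with RNA-seq.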